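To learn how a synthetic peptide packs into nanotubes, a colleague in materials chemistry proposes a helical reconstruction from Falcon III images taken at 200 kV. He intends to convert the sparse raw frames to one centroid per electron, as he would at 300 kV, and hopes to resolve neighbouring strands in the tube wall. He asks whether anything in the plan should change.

The counting deserves a change. At 200 kV, this camera loses fine detail when events of five or more pixels become centroids. He should keep centroids for smaller events and give every pixel in a larger footprint an equal share of one count. This improves virus-particle maps on the same camera, with roughly 10% more signal-to-noise at half Nyquist. Nanotubes are a different specimen, so a comparison at fixed alignments will show his own gain, probably 0.1 Å or less. I recommend keeping the raw frames, counting this way, and processing from motion correction onward.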